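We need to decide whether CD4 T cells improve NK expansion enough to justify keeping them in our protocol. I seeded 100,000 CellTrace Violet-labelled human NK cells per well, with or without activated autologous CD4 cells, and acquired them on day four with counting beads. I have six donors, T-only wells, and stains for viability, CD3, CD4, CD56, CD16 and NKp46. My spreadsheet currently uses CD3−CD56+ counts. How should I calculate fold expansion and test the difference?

Recount from the violet label before running any statistics. Contact with activated T cells can leave NK cells coated with some CD3 and faintly CD4-positive. Your current counts may miss up to roughly two in five NK cells in the mixed wells while leaving the controls intact, which could hide a real benefit.

1. Gate live cells and tight singlets.
2. Select violet-positive events, including diluted generations, using T-only wells to judge background. Confirm CD56 with NKp46 or CD16.
3. Keep cells that are negative or dim for CD3 and CD4. Exclude those as bright as that well's T cells, and do not take this cutoff from the NK-only wells.
4. Convert events to cells per well with the beads, then divide by 100,000 for fold expansion.
5. Compare log fold expansion between conditions with a test paired by donor.

Also report 1 − (strict count/inclusive count) for each donor. Evidence on the size of this loss is thin, so let your own values show how much it affects the decision.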